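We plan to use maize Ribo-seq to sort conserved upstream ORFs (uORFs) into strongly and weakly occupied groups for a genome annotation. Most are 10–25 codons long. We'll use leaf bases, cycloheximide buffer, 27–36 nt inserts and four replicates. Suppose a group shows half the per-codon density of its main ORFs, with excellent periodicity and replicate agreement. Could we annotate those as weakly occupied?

Your quality checks would describe only the fragments that survive sizing. If that step takes a heavier toll on one region, the survivors can be clean and reproducible while their proportions are wrong.

Here the casualties are 21–25 nt footprints, attributed to ribosomes with empty A-sites and present even in cycloheximide. They can be overrepresented near starts and, on a single lab's evidence, at stops and in Arabidopsis leaders. Such short uORFs probably lose more than their main ORFs do, so some could be mislabelled as weak.

The corrected ratio is the observed ratio multiplied by the main ORF's long-footprint fraction divided by the uORF's. Purely for illustration, fractions of one-half and one-quarter would turn your 0.5 into 1. The real shift may be far smaller, and results elsewhere are mixed.

With the planned inserts, you could report only the ratio and its size window, noting that true relative occupancy is probably higher. To assign labels, collect 20–38 nt, confirm that the short reads keep frame, and measure those fractions for each pair of ORFs.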